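A G read as a U looks like a mutation in viral RNA. In some artificial bloodmeals fed to mosquitoes, such changes appear in excess, probably through oxidation. Each is rare, but counting them across a genome inflates the starting diversity and exaggerates its later loss.

In malaria parasites, attempts to disrupt a gene sometimes fail for technical reasons. Screen a largely dispensable family, label every failure essential, and much of your list may be wrong. Both procedures give a low error rate many opportunities, then accept all its products.

**Exercise**

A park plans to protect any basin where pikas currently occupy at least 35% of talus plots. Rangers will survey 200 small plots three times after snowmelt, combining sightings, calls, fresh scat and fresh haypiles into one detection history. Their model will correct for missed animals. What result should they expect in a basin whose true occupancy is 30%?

**Solution**

The model allows for overlooking something real but never for recording something absent, so false records push its estimate upward. The 140 vacant plots are the unmutated bases or dispensable genes. Misdated sign and calls from over the boundary are the false variants or failed disruptions. If roughly one empty-plot survey in ten goes wrong, dozens of vacant plots acquire detections, and the basin could easily qualify. Actual rates vary by region.

Geneticists can measure failure on known dispensable genes, but rangers rarely have plots known to be vacant. They need confirmed presences instead. Have them mark each record unambiguous if it is a confident sighting, fresh scat bound by mucus, or fresh scat alongside a fresh haypile. Remaining detections, calls included, are ambiguous. Estimate a true and a false detection probability for each sign, holding the latter at zero for unambiguous records, and compare the resulting occupancy and its interval with 35%.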